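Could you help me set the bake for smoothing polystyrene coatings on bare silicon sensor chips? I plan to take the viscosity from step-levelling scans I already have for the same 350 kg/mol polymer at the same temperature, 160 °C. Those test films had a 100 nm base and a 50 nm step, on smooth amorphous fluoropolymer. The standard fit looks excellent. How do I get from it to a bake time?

Remeasure the viscosity with an identical step on bare silicon, fitted without slip, and calculate the bake from that. On your fluoropolymer, chains above roughly 100 kg/mol keep a slip length b of 300–350 nm even in slow levelling. It scales as monomer size times monomers between entanglements, and is tens of nanometres only for short chains. With h₀ = 125 nm (base plus half the step), flow was faster by 1 + 3b/h₀, roughly ninefold. An excellent fit hides this, so your present viscosity would give a bake about nine times too short.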